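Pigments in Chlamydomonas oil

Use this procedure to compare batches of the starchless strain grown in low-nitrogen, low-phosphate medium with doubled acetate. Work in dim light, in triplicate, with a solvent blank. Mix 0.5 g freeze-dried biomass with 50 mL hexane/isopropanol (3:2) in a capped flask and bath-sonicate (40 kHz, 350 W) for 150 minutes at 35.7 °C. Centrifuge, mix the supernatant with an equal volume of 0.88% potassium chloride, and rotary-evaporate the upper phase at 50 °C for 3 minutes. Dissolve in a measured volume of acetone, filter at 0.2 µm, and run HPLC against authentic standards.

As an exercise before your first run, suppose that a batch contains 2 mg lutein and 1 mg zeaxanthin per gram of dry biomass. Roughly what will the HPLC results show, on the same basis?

Consider where pigment could be lost. Extraction uses 100 mL of solvent per gram with prolonged sonication, and isopropanol releases membrane-bound xanthophylls, so little should remain in the pellet. Degradation should be modest over 150 minutes at about 36 °C in a capped flask under dim light, and three minutes at 50 °C adds very little. The salt wash produces a lower phase containing only about 30% isopropanol, far too watery to draw much of either pigment from the hexane. None of these steps should cause a large loss. Expect results at or slightly below the true contents, roughly 1.7–2 mg lutein and 0.85–1 mg zeaxanthin per gram, still about 2:1.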